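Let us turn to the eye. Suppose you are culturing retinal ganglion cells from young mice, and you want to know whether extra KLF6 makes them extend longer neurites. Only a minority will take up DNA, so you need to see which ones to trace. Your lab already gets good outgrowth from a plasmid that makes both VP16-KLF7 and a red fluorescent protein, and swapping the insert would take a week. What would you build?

Most of you would make the swap and end up with KLF6-2A-mCherry. That design can cost KLF6 most of its effect on growth, even though its close relative works as VP16-KLF7-2A-mCherry. You could trace beautifully red cells and dismiss an active gene.

So give the two jobs to two plasmids. Put wildtype KLF6, untagged and with its stop codon, behind a CMV promoter. Mix four parts of that with one part of an EGFP plasmid. For your control, replace KLF6 with EBFP and hold total DNA constant. Expect roughly nine in ten green cells, or more, to express both plasmids, so you sacrifice very little signal. Confirm that in your retinal cultures by staining for KLF6. After two to three days, trace at least 200 green neurons per condition, and compare culture means from three or more litters.

We don't know why the linked design suffers, and the evidence is narrow and comes from rat cortex. To check it in retina, run both versions and divide the linked version's length gain over control by the untagged version's gain. Accept the link only if you get close to one.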